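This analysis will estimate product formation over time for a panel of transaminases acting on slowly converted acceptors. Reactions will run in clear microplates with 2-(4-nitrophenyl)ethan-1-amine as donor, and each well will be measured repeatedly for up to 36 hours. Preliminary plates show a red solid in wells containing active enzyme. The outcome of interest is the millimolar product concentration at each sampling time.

The red solid is opaque in suspension, allowing only rough estimates, but forms a transparent, quantifiable layer when collected on adhesive film. Plates will therefore be sealed with clear PCR film and shaken inverted, with liquid contacting the adhesive. They will be turned upright only for readings at 440 nm. The original film will remain attached throughout, because replacement would bias later values downward. Concentration will equal (blank-corrected absorbance − intercept) / slope, using identically treated 0.1–1.0 mM pyruvate standards reacted to completion. Higher concentrations will require smaller volumes and recalibration.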